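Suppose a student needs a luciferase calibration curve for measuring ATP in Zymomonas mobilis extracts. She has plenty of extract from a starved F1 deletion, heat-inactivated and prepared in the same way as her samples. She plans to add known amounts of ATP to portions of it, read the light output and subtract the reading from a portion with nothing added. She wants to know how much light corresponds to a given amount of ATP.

The light from each standard comes from the added ATP, plus any ATP already in the extract and the reagent background.

1. When is an F1 deletion a questionable blank?

It is questionable when living cells are used to assign ATP production to the synthase. Starved Z. mobilis ZM4 without F1 shows no rise after acid, but also only a weak fold rise after glucose, which needs no synthase. The FO deletion responds to both. Such experiments need a glucose pulse for each starved strain in parallel, and by default neither mutant is subtracted.

2. Does that concern apply to her standards?

It does not, because the extract is inactivated. This blank need not be able to make ATP. It only has to match the standards in everything except the ATP she adds, and a portion of the same extract does so.

3. How should she build the curve?

She should keep the extract amount and final volume equal in all wells, then calculate net light as the reading with added ATP minus the reading without it. She can plot net light against added ATP and use the slope as planned.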